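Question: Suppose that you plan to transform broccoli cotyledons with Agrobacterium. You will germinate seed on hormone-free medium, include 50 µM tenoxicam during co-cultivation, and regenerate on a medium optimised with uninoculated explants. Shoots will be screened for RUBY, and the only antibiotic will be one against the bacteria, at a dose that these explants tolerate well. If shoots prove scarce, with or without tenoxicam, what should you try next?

Model answer: Antibiotic injury would be most people's first thought, but the only antibiotic present is known to be tolerated.

More telling is that the additive has been offered at just one stage, when the stress is already starting. A treatment that works by changing the tissue's readiness can fail in that position while being effective earlier. In addition, the medium was chosen for tissue in a different physiological state.

Chinese cabbage shows both problems. Infection reduces its regeneration and increases the NAA needed for the best response. Tenoxicam raises shoot numbers by something over a third when donor seedlings germinate on it, yet brings no gain during co-cultivation or shoot induction. Lowering immunity before contact is a possible explanation. In broccoli, then, one might wrongly abandon both drug and cultivar. This is only a suspicion, since the timing evidence is sparse and tenoxicam has also failed in Brassica.

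The next experiment should supply 50 µM tenoxicam during germination only, alongside separate co-cultivation and shoot induction treatments and a solvent control. Use three replicates of 50 explants, and include uninfected explants to show how much loss is due to the bacteria. If broccoli behaves like its relative, only the germination treatment should increase shoots per explant. Separately, hold cytokinin steady and compare the current NAA with several higher levels on inoculated cotyledons, carrying forward whichever regenerates best after infection.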